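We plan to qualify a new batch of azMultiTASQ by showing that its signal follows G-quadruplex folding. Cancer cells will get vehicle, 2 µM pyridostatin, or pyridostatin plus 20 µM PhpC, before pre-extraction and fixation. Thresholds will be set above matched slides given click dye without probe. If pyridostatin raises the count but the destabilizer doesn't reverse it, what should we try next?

Sticky dye is what most people would suspect, but your thresholds already allow for it. Notice instead that you're grading a detector against a treatment whose effect you have assumed. If a supposedly signal-lowering treatment contributes signal too, the detector takes the blame for the mistaken expectation. Extra foci from PhpC could keep the combined sample high and make you reject a good batch.

Before ordering another, change the test. Under this protocol, cells given nothing but PhpC can show about 50% more nuclear foci and four to five times as many cytoplasmic ones. Why is unknown, and the observation comes from just one cell line.

Include that condition on its own coverslips, and in the combination give PhpC a one-hour head start before four hours of pyridostatin. Stain all four groups with 20 µM probe for an hour, and count each compartment separately. The sign of destabilization to look for, over repeated runs, is that pyridostatin produces a smaller fold increase, and fewer additional foci, above PhpC alone than above vehicle.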